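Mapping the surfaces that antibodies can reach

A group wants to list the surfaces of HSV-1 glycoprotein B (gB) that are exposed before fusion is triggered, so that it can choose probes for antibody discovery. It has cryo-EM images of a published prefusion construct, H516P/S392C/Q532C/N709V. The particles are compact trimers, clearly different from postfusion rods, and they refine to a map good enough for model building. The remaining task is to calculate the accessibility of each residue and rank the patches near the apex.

The ranking needs a model of the closed trimer, and this construct supplies an open, primed one. The central helices of gB are straight in the closed state, kink near residue 511 on priming, and are straight again after fusion. A helix-breaking proline such as H516P therefore probably penalizes both end states, leaving the protein between them. An accessibility calculation would then reward surfaces that the closed apex hides.

Obtain the right model first.

1. Express wild-type mature gB, residues 31–904, in human suspension cells, behind a signal peptide and an N-terminal affinity tag. Leaving out the proline is the most important change.

2. Retain the membrane-proximal region, which holds the fusion loops, and the tethering helix around residues 90–105, which links protomers.

3. Extract in DDM/CHS at pH 8. Expect roughly four particles in five to be closed.

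4. Subclassify the compact particles in three dimensions and count each state. Closed trimers have straight, tightly bundled helices under a sealed apex. Primed trimers have a cracked apex, kinked helix tips and weaker tether density.

5. If the probe must be uniform, add S392C/A527C without any proline. This disulfide pins domain II to the central helix in the closed position. Q532C is no substitute, because it lies where the 392 loop moves during opening.

6. Compare any mutant structurally with wild type, ideally from virions. Binding by a "prefusion-specific" antibody is insufficient, since both states may carry its epitope.

7. Calculate accessibility on the closed wild-type model, because the disulfide distorts the loop around 392.

The expected proportion rests on limited evidence from detergent-solubilized protein, and aggregated postfusion trimers can escape counting, so inspect your own preparation. The ranking will describe exposure only. Neither state has been shown to be the better immunogen.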